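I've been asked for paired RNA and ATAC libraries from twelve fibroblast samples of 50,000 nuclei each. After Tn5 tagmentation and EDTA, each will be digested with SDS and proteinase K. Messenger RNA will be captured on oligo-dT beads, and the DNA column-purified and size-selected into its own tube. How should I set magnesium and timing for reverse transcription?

Scarce input is the usual fear, but 50,000 nuclei is ample. I pause instead at a warm incubation downstream of a quenched enzyme, since surviving reagents can resume work and add products of their own.

That requires reagent and substrate to remain together. In one-step droplet RT-PCR, 4 mM MgCl₂ helps RNA but lowers the ATAC fraction of reads in peaks, probably through leftover Tn5 and adapters. Hence the decoy DNA and adapter blocker used there.

My digestion destroys Tn5, however, and the purified ATAC fragments never enter reverse transcription. I can choose conditions for RNA alone. I'll start with 4 mM MgCl₂ at 42°C for 90 minutes and amplify the DNA as usual, with neither additive.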